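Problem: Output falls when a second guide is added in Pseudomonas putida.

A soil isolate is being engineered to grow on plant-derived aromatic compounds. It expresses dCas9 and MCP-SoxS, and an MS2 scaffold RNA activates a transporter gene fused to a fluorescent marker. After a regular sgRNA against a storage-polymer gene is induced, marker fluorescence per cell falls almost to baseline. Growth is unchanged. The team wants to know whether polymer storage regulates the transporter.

Remake the knockdown guide with the activator's MS2 scaffold before drawing any conclusion about regulation. In E. coli, a regular sgRNA seems to take up shared dCas9 at the activator's expense, whatever it targets. The same effect here would mimic a link between the two genes.

Use an identical backbone for both guides, such as b2 with one 3′ MS2 hairpin. Keep the working activation site, and direct the knockdown guide downstream of the storage gene's promoter. In that position it should remain a repressor even though it recruits SoxS. Make enough MCP-SoxS to serve both RNAs, and express the guides modestly from tightly controlled promoters. Adding dCas9 is a poor substitute, as it probably gives only partial relief and can be toxic.

Evidence is mixed even in E. coli, so verify this in your isolate. Record fluorescence with no guide induced, each singly and both together, and measure the storage transcript to confirm knockdown. Then substitute a spacer with no binding site. If that also dims the marker, reduce its expression. Consider real regulation only when the drop requires the targeting spacer.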